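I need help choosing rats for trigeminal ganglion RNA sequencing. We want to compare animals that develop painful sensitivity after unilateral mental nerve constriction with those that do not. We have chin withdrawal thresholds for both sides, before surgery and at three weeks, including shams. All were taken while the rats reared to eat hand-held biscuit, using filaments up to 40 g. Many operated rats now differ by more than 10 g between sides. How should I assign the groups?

Most people would rank rats by the gap between sides, but that could select animals whose uninjured threshold rose. It can roughly double while the injured side stays unchanged. Evidence is limited, so plot your sides separately.

Label a rat hypersensitive only if its injured side fell from baseline by more than shams normally vary. Keep the readings above 15 g, since feeding thresholds average about 16–32 g, and flag nonresponses at 40 g. If no rats qualify, sequence injured versus sham animals without calling it a pain comparison.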